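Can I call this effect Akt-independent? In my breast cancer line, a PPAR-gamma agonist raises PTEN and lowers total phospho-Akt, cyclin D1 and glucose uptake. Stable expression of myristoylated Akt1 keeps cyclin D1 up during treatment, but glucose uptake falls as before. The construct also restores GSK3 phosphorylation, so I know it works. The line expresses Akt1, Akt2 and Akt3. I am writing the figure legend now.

Write "active Akt1 was insufficient to restore glucose uptake," and test the other isoforms before claiming independence. PTEN restrains all three Akts, and you put back one. They may well divide the work, with Akt2 a natural candidate for glucose uptake. GSK3 is a shared substrate, so its phosphorylation cannot show that every isoform's functions have returned.

1. Apply two distinct pan-Akt inhibitors separately, without the agonist. If both lower uptake, suspect another isoform.
2. Silence PPAR-gamma and PTEN in turn during treatment. A smaller drop places uptake downstream of them, although PTEN affects more than Akt.
3. Silence each Akt individually, verify that the other two remain, and measure cyclin D1 and uptake together. This is the most informative experiment, because it shows whether the outputs follow different isoforms. Combine knockdowns if none works alone.
4. Express the implicated isoform in active form and see whether uptake now withstands the agonist.

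A separate pathway becomes the better explanation if verified pan-Akt inhibition leaves uptake unchanged, or if restoring all the relevant isoforms still fails.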